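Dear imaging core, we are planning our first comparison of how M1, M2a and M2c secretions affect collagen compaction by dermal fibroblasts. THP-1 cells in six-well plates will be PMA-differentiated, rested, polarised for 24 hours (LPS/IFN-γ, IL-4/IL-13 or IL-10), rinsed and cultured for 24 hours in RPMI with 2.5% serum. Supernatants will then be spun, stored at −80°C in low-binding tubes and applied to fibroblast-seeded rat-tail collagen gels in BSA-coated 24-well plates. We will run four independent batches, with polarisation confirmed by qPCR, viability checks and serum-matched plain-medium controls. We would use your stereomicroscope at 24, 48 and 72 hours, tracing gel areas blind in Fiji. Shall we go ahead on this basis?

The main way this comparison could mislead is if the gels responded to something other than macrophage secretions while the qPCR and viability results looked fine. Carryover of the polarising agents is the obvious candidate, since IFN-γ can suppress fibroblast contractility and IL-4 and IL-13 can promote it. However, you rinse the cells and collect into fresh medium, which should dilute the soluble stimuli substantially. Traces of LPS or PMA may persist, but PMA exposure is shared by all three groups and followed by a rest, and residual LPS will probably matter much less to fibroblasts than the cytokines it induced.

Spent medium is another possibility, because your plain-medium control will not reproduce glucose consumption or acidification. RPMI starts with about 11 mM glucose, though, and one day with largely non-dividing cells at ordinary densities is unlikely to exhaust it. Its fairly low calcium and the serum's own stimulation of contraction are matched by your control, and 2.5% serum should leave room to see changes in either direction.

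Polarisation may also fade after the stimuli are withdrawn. How much of the difference would be left in medium collected from 24 to 48 hours? The response to LPS is concentrated early, with TNF-α in particular released mostly in the first hours. That material goes out with the rinse, and there is little reason to expect a second burst in stimulus-free medium. You could thus lose the main M1 signals and find that all three supernatants give similar compaction, even with healthy cells and convincing marker transcripts. Such a result would reflect the collection window, yet would read as evidence that polarisation does not matter.

Simply moving the collection earlier would bring back the polarising agents, so their contribution has to be measured separately.

Please keep the imaging as proposed, but save the 0–24 hour supernatants and test them beside the late ones, matching serum at 2.5%. Pair each early supernatant with medium containing the same agents, incubated cell-free for 24 hours. This will show whether early secretions affect compaction beyond the agents alone, and whether the subset differences survive the rinse.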